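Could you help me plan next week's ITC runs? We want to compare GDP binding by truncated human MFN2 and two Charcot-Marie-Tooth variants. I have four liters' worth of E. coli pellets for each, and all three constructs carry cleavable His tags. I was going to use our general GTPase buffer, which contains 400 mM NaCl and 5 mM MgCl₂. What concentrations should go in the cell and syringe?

A titration reports only on available sites, and MFN2 prepared in that buffer arrives mostly dimeric, with host nucleotide already bound. Differences between your variants could therefore reflect carryover, so purification matters more than the instrument settings.

On the first day, exclude magnesium entirely. Keep HEPES buffers at pH 7.5 and 4 °C with 2.5 mM β-mercaptoethanol. Maintain 1 M NaCl from lysis through Ni-NTA, washing with 30 mM imidazole and eluting with 300 mM. Cleave overnight while dialyzing against buffer containing 800 mM NaCl.

On the second day, remove the protease and repeat Ni-NTA. Magnesium first appears at gel filtration, in 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, without DTT.

For each variant, confirm a mass around 50 kDa by light scattering, and test a denatured sample for nucleotide by ion-pair reversed-phase HPLC.

Start with 80 µM protein in the cell and 1–2 mM GDP in the syringe. Even empty preparations may fit to as little as half a site per molecule, so let HPLC decide occupancy.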